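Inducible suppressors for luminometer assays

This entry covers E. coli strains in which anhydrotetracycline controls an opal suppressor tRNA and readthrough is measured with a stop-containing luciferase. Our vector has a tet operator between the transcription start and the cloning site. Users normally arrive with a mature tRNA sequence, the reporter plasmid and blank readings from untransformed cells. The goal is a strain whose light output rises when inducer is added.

1. Mark everything transcribed ahead of the tRNA. In this vector, direct cloning leaves operator RNA on its 5′ end. That can silence the suppressor entirely, even though RNase P removes ordinary leaders.
2. Preserve the operator's position, since moving it may compromise repression.
3. Add a hammerhead ribozyme after the operator. It cleaves itself despite upstream RNA, so the host need not make this cut.
4. Design its 5′ arm to pair with the first several tRNA bases, and fuse it seamlessly to the mature tRNA. This is the critical junction, because cleavage must occur immediately before nucleotide one and any cloning scar would stay attached.
5. End with a processable trailer and a terminator, so the 3′ end can mature too.
6. Read induced and uninduced cultures carrying active ribozyme, inactive ribozyme or none. Inducible light only from the active version indicates that cleavage is responsible. Run this check every time, as the design has little validation across promoters and tRNAs.
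7. Include a constitutive suppressor to verify the luciferase. Treat any native-leader version as an experiment, because that alternative is untested.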